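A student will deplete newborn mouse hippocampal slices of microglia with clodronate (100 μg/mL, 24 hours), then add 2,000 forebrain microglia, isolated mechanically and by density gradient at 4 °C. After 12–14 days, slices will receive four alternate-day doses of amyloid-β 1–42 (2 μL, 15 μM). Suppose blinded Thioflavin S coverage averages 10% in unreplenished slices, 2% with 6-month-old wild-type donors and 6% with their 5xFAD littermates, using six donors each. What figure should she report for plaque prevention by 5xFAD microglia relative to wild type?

Her reference for prevention is the unreplenished slices, at 10% coverage. Wild-type microglia lower that by 8 percentage points, an 80% reduction, while 5xFAD microglia lower it by 4 points, a 40% reduction. Dividing 6% by 2% would describe the remaining deposits, which is a different quantity.

I did consider whether the 5xFAD cells might simply engraft less well. If protection scaled with cell number, they would need to reach only about half the wild-type density or territory to explain the whole gap. However, the donors are age-matched littermates, the cells receive the same cold isolation and are added in equal numbers, and they have nearly two weeks to divide and spread through an emptied niche. That should soften initial differences, and nothing here points to a twofold deficit. Iba1 staining of the same slices would show density and branching if she later wants to make a claim about activity per cell.

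Microglia from 5xFAD mice could also bring amyloid with them. Her four doses total 120 pmol, or about 540 ng, whereas even a generous rough allowance of 1 pg per donor cell gives only 2 ng. That is unlikely to account directly for four extra points of coverage. Seeding could amplify a small amount, but repeated 15 μM amyloid-β 1–42 already aggregates readily, as the unreplenished slices show, so I would not expect it to dominate.

She should report that 5xFAD microglia were 50% as effective as wild type at preventing Thioflavin S-positive deposits, calculated as (10 − 6)/(10 − 2). I would give the underlying reductions of 40% and 80% alongside it, with a confidence interval based on the six donors per group.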